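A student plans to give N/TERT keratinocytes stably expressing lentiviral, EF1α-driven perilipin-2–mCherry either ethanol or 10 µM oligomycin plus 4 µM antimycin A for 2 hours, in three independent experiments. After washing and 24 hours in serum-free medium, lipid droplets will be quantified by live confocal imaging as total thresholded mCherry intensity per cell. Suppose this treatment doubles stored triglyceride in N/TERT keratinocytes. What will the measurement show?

The treated cells should show clearly higher thresholded mCherry intensity per cell than the ethanol controls, with more or larger droplets, although the increase need not be exactly twofold.

Perilipin-2 is stabilized when it binds a droplet and is largely degraded when unbound. Extra triglyceride therefore allows more reporter to accumulate in bright puncta and rings, even with a constitutive promoter. Because the protein coats the surface, the signal follows droplet area more closely than volume. As a rough guide, twice as many droplets of the same size would double it, whereas doubling the volume of existing droplets would raise it about 1.6-fold.

Could the overexpressed reporter itself create the difference? Extra perilipin-2 can slow lipolysis and raise baseline storage, but both groups carry the same construct, and the triglyceride increase here is real. Labelling of other structures would have to dominate the signal to hide that increase, which is unlikely when the protein strongly prefers droplets and thresholding removes diffuse background. With identical imaging settings and thresholds, the measurement should correctly report increased storage.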